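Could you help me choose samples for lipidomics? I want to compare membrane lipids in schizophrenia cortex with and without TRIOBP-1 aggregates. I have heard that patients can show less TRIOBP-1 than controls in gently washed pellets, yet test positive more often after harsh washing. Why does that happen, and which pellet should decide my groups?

That reversal does occur in some cortex samples, but its cause has not been established. Gentle washing leaves actin in rodent brain pellets, whereas harsh washing clears it and keeps aggregated DISC1. The harsh TRIOBP-1 band is thus probably aggregate, though it could be another detergent-resistant form. The gentle pellet might mostly contain working, actin-bound protein, but assemblies unrelated to actin would look identical.

Verify that your harsh protocol eliminates actin and preserves a known aggregate, then assign the lipidomics groups by blind scoring of those pellets.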